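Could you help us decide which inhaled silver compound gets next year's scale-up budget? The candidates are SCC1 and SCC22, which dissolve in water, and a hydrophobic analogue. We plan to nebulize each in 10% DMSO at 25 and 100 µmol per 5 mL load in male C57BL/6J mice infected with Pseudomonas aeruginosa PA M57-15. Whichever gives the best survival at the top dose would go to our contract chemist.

Change the vehicles before you let these data direct the money. In this model, SCC1 and SCC22 give less benefit at higher doses in 10% DMSO. Expect a top dose to add roughly 20 percentage points of survival, or nothing, compared with around 70 in water. That probably reflects DMSO interacting with dose, though differences in cohorts and inocula may supply part of the gap. Your plan could eliminate your best candidate.

1. Prepare SCC1 and SCC22 in sterile water at both doses. It is a workable default, although not proven superior side by side.
2. Dissolve the analogue in DMSO, then add water to reach the lowest percentage that keeps its top dose dissolved.
3. Include a concurrent infected sham for each vehicle, and subtract its survival from that of the corresponding treated groups.
4. If the analogue's benefit drops with dose, check airway cell toxicity and try a DMSO-free formulation, such as nanoparticles, before dropping it.

Base the scale-up order on SCC1 versus SCC22 in water, and make the analogue a separate funding decision.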